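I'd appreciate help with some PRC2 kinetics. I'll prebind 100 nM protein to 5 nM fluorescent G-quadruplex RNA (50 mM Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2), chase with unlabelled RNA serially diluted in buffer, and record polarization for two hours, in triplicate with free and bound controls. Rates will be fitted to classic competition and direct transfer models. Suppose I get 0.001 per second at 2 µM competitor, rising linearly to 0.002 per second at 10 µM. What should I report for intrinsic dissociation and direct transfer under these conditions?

Let's ask what else we add when we raise the competitor. RNA binds cations, and diluting it in buffer leaves total RNA unequal across the series. For a roughly 40-nucleotide competitor, 10 µM means 0.4 mM phosphate, which could take up at most about 0.2 mM of our 2.5 mM magnesium. Quadruplex folding takes only tens of micromolar from 25 mM potassium. With a desalted, prefolded stock, we would need extraordinary salt sensitivity for these shifts to double the rate.

Next we check its job as a trap. At 2 µM, it is already in 20-fold excess over protein and 400-fold excess over probe. Assuming comparable affinity, rebinding should perturb the rate by roughly 5%, so classic competition should be near its plateau and cannot explain a linear doubling.

Finally, we consider the dye and the wells over two hours. Bleaching largely cancels in polarization, while substantial adsorption or evaporation should show as drift in the free and bound controls. Our half-lives are about 12 and 6 minutes, so the decays are mostly over early, with well-defined endpoints.

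We can therefore fit the observed rate as intrinsic dissociation plus a transfer constant times competitor concentration. The slope is 0.001 s⁻¹ divided by 8 µM, giving a direct transfer constant of about 125 M⁻¹ s⁻¹. The intercept gives intrinsic dissociation of about 7.5 × 10⁻⁴ s⁻¹, a half-life near 15 minutes. We report both for this RNA pair, buffer and temperature, with the data favouring direct transfer and the two routes contributing equally at 6 µM.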